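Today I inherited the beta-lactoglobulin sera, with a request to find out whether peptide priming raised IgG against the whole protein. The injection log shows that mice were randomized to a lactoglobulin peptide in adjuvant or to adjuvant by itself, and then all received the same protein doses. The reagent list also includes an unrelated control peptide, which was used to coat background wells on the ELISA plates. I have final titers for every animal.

I should compare the two groups directly, using a Welch interval on log10 titers and reporting 10^difference as the fold change. I would hesitate if the comparison mice had been injected with the unrelated peptide, because such priming can depress later antibody responses and mimic a benefit in the test group. Here that peptide only touched plastic, and the comparison mice had adjuvant by itself. If the fold-change interval stays above one, I'll conclude that priming raised the titer.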